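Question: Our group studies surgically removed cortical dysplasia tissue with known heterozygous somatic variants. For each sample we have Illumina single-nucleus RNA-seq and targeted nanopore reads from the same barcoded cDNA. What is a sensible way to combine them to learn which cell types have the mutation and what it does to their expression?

Best answer: Make two call sets, because barcode matching plus consensus can produce implausibly many mutants. Keep that version as your permissive set, and add a strict one in which each molecule's barcode and UMI must also appear in the Illumina reads for the target gene. Expect mutant fractions roughly between the bulk allele fraction and twice that. Identify carrier cell types from strict calls, and use permissive calls solely for expression comparisons within those types. Labs disagree about microglial carriers, so if mutant microglia pass strict calling, examine DNA before discarding them.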